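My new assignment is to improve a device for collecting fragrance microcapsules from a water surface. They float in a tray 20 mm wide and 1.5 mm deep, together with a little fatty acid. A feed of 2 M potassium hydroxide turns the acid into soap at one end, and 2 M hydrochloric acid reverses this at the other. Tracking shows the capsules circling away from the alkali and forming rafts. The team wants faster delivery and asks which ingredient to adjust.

Most people would begin by adding fatty acid, expecting more soap to pull the surface faster. That assumes the soap drives the circling, which its direction cannot tell me. Feeds this strong may turn the liquid over by themselves. With a density contrast Δρ of tens of kg/m³, the estimate Δρgh³/(48μL) reaches the order of 1 mm/s before dilution, using gravity g and my tray's depth h, viscosity μ and width L.

So I will first leave out the fatty acid, my only precursor, while holding both feeds, their rates and the liquid level constant. I will compare two-minute velocity maps with and without it, and count rafts as a separate outcome.

If circulation continues at a similar speed but rafts disappear, I should tune the feeds for delivery and the soap for collection. If circulation slows markedly, the soap contributes to both.

Surviving flow would not prove buoyancy, since reaction heat, salt and any capsule emulsifier remain. I would check by reversing the density contrast with an additive of little surface activity and looking for weakened or reversed flow.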